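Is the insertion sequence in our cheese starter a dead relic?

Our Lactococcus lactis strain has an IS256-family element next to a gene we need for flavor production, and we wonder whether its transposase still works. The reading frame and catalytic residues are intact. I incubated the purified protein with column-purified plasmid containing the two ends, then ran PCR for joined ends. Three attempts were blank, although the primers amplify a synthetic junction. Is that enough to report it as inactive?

No, because you have only offered it plasmid that is largely supercoiled. That is a natural choice, as supercoiling helps several transposases pair their ends. With a copy-out/paste-in enzyme, however, it can leave the first step, Figure-eight formation, undetectable even when the protein is fine.

The change that matters most is to **open the plasmid before the transposase sees it**. Pick a restriction enzyme with a single backbone site, well clear of the ends and their flanking DNA, and clean up the digest. Digesting only after incubation rescues nothing.

Set up four tubes with matched DNA amounts:

- The main tube gets linear donor and transposase.
- The comparison gets uncut donor and transposase.
- One control gets transposase and linear donor missing an end.
- The other gets linear donor with a catalytic mutant or no protein.

Keep the protein below 1 micromolar at first to limit aggregation, and sample at several times. Leave metal and temperature screens for later. Once the reactions are stopped, cut the uncut sample too, so that template shape does not bias amplification.

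Detect joining by PCR with outward-facing primers, as there may be too little product to see directly. Add the distances from each primer to its end, then allow roughly 6–8 bp of spacer, to predict the size. Clone that band and check a few dozen colonies, because many may be something else. A real spacer should match a donor flank, which identifies the attacked end. Either end can be the attacker.

If everything stays blank, ask whether the protein integrates precleaved end oligonucleotides into a supercoiled target. Make them longer than about 25 bp and cover the whole subterminal binding site. Supercoiling is appropriate there because the two steps can have opposite preferences.

Support for the donor effect is narrow and its mechanism is untested, so your paired tubes are the real check. Neither outcome establishes how often the element moves in your starter cells.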